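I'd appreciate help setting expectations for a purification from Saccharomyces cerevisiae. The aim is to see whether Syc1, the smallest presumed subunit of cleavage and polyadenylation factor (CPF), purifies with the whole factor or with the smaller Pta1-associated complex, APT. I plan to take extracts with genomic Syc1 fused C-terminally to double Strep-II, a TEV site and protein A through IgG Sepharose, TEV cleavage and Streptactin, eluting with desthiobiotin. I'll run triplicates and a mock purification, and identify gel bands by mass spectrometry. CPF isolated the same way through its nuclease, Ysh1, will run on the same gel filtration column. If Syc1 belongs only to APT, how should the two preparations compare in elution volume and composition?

The tag is large relative to Syc1, so could it keep Syc1 out of CPF? Your Ysh1 preparation covers that, because Syc1 is untagged there and would copurify if it were a true subunit. Recovering APT would also show that tagged Syc1 still binds its partners.

If Syc1 belongs only to APT, its preparation should elute later than CPF and contain Syc1, Pta1, Pti1, Ref2, Swd2, Glc7 and Ssu72. The Ysh1 preparation should elute earlier, sharing those last six proteins and adding Ysh1, Cft2, Mpe1, Cft1, Pfs2, Yth1, Fip1 and Pap1, but lacking Syc1. That reciprocal pattern would identify two distinct complexes with a shared set of subunits.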